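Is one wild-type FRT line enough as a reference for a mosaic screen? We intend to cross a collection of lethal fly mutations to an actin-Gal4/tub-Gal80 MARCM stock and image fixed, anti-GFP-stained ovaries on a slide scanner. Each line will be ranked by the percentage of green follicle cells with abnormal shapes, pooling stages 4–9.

Ranking on all green cells is standard, but it could bury real hits. From stage 6, apparently leaky follicle cell GFP occurs in one set of these stocks. Its origin is unclear, and not every stock need share it.

Rank on stages 4–5 against your wild-type clones. Include older chambers only where identically handled FLP-free flies, matched for Gal80 copies, show no green cells. Otherwise, screen late stages by nuclear GFP loss. Injury can remove that marker along with other staining, so dissect gently, fix before pipetting, and discard false clones.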